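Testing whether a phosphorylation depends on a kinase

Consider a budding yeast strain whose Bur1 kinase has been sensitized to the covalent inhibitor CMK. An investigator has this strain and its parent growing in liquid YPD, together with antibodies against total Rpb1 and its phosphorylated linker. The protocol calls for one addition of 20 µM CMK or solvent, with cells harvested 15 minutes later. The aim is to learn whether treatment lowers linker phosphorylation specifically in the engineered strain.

Most people would simply dose the flasks and compare the samples by immunoblot, and here that is correct.

A single dose in liquid becomes misleading when the measurement runs long enough for activity to return. Partial recovery can appear by 60–90 minutes, around one cell cycle, perhaps because cells replace the kinase while available drug declines. This is why growth sensitivity is best tested with dilute spots on 10 µM CMK agar, where inhibition can last for days, and why long liquid treatments may need another dose every 20–30 minutes. The present experiment ends at 15 minutes, when phosphorylation should have fallen and recovery is still well ahead. It needs neither plates nor extra doses.

1. Grow both strains to log phase at 30°C, match their densities, and take an untreated sample from each.
2. Divide each culture in two. Add 10 mM CMK stock at 1:500 to one half, and the same volume of DMSO, 0.2%, to the other. Stagger the additions so that exposure times are equal.
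3. Harvest at 15 minutes and promptly prepare extracts under conditions that stop phosphatases.
4. Load equal amounts of protein and probe for the phosphorylated linker and total Rpb1, keeping signals within the linear range. The linker reports on Bur1 more specifically than serine 2 of the C-terminal repeats does.
5. Divide the phosphorylated signal by the total signal. Express each CMK value relative to the same strain's DMSO value, because sensitizing mutations can reduce activity even without drug.

A decrease in the engineered strain, with no change in the parent, supports selective inhibition of Bur1 and can be read at face value. The conclusion applies to the time sampled. Responses to CMK have not been uniform across laboratories, so confirm the decrease in independent cultures of your own strain.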